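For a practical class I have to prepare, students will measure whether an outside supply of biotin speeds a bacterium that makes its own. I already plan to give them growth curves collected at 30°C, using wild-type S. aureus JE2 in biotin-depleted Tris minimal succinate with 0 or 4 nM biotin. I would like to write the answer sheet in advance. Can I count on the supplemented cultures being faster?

I can't count on it, because laboratories don't all get the same outcome. Still, 30°C is the right choice. With this strain, dose and medium, doubling takes about a third less time with biotin at 30°C, whereas 37°C shows no detectable advantage. What I need is a check with our own materials. I'll wash and dilute one culture, distribute it into triplicate wells at both biotin levels and both temperatures, and calculate doubling times. I'm keeping 30°C for the class and writing the answer sheet from that run.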